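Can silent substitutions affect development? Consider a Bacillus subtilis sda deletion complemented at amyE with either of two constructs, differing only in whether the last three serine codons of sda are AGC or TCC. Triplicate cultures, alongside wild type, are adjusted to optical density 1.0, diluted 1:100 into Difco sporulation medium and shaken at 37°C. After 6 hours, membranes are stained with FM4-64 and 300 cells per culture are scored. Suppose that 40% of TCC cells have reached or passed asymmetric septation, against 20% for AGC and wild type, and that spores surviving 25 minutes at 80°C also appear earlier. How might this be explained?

Let's start with what we are seeing. FM4-64 shows membranes, so our score counts cells that have built a polar septum, which requires high levels of phosphorylated Spo0A. Sda holds that back by inhibiting KinA. We might occasionally mistake a membrane patch for a septum, but that would not produce earlier heat-resistant spores.

Could the TCC cultures simply grow faster and starve sooner? At six hours the septated fraction should be climbing, so a lead of very roughly half an hour could turn 20% into 40%. Over seven or eight doublings from matched inocula, that needs growth roughly 10 to 15% faster. AGC matches wild type, so we cannot blame a sluggish comparison strain. TCC would have to outgrow wild type appreciably, which is unlikely from three codons in a small checkpoint gene. Optical density readings from the same flasks would confirm this.

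What would we see if the codons did nothing? The constructs share their locus, promoter and encoded protein, so they should behave alike, and AGC shows that complementation at amyE works. An accidentally broken TCC construct could mimic our result, but ordinary sequence verification deals with that.

So our likeliest explanation is a real synonymous effect: TCC yields less Sda, releasing KinA and bringing sporulation forward. AGC and TCC are read by different tRNAs, and as serine runs low late in growth, ribosomes can pause more at TCC. Because Sda is rapidly degraded, reduced synthesis would quickly lower its level. Altered mRNA folding or stability could also do this, and our data don't yet separate these routes. We would next measure Sda protein and mRNA around the end of exponential growth, include the uncomplemented deletion to see how much function TCC retains, and test whether added serine narrows the gap between the constructs, as pausing predicts.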